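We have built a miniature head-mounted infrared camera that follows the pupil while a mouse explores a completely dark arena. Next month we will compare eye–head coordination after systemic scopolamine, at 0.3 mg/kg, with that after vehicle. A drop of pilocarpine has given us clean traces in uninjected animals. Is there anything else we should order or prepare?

Order brimonidine 0.2%/timolol 0.5% drops. Pilocarpine needs the very muscarinic receptors that scopolamine occupies, and alone it reportedly leaves the pupil too large to track. Brimonidine reduces the adrenergic drive that pulls the pupil open.

Give both preparations in every session, vehicle and baseline included, so that their effects cannot masquerade as scopolamine's. Try 1–2 μL of brimonidine/timolol at injection and 1–2 μL of 1–2% pilocarpine five minutes afterwards, wicking away any excess. Record about 15 minutes later. This schedule is unvalidated, so first check tracking and alertness in your dark arena.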